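Fermentor comparisons are meant to identify the best production strain. Under oxygen limitation, however, an excellent Corynebacterium producer lacking lactate dehydrogenase grows poorly unless urea is included. It may need the nitrogen or the carbon dioxide that urea provides.

An assay of light responses can mislead too. Retinal pigment cells in bare buffer show no nitric oxide increase under red light, whereas cells given pyruvate do. Both tests may end up reflecting what their subjects are fed.

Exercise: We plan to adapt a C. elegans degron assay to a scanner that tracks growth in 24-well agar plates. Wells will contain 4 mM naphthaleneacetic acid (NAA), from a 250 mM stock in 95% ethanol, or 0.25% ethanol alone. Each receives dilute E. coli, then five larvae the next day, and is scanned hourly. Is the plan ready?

Solution: The groups' food develops under different conditions, and unequal provisioning can masquerade as unequal ability. The lawn stands where urea and pyruvate stood, except that the additive itself may create the shortage. Treated larvae could grow slowly, with depletion wrongly blamed.

Revise the plan. On ordinary plates at 4 mM, ethanol-dissolved NAA and natural auxin (IAA) both grow poorer lawns than the water-dissolved salt K-NAA, so form and solvent count as variables. The finding is qualitative and unexplained, and needs checking in wells.

Raise control ethanol to 1.52%, compare lawns before adding larvae, and use equal doses of concentrated bacteria if they differ. Since K-NAA and IAA can disagree on phenotype, with neither generally preferable, pilot both in the scanner with solvent and untagged controls before trusting a weak result.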